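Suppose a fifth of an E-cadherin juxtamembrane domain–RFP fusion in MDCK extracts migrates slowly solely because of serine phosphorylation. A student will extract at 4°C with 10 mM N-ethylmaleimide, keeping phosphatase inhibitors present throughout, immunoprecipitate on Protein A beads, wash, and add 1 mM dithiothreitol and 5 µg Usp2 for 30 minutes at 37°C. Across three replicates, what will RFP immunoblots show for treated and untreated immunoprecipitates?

Usp2 removes ubiquitin and cannot remove phosphate, so the slow band should survive treatment.

Could dithiothreitol and warming erase it anyway? Phosphoserine is not reducible and is chemically stable for 30 minutes at 37°C, so loss would require an active phosphatase on the beads. The extract was treated with N-ethylmaleimide, the beads were washed, and phosphatase inhibitors remain present, making appreciable dephosphorylation unlikely.

The straightforward expectation holds. In all three replicates, treated and untreated immunoprecipitates will show the same pattern, with roughly 20% of the RFP signal in the slow band and 80% in the main band, apart from ordinary blot variation.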